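A cell biologist will take it for granted that a nearly universal enzyme is present in a popular cell line. But HepG2 has hardly any message for the chromatin enzyme NSD1. Silence it, and the changes you catalogue are probably noise and side effects. Whenever we assume the starting state of a familiar stock, its oddities can become our discoveries.

Let's carry that into another laboratory.

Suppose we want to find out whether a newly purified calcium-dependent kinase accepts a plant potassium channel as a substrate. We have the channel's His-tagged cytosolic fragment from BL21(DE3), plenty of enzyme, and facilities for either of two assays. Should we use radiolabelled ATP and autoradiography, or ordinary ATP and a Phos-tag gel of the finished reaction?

Our familiar stock is the bacterium. The biologist assumed that something was present, whereas we are tempted to assume that something is absent, namely phosphate. If we are wrong, Phos-tag will display a shift even when our kinase does nothing, and we will announce a false partnership. I would choose the radiolabel, which records only what is added in the tube, although occupied sites could weaken its signal.

You see, a fragment with no kinase domain can come out of E. coli with phosphate attached, probably by host enzymes. We have too little evidence to say how often. So if you do use Phos-tag, first run the fragment alone, with and without phosphatase. If treatment reduces a slow band, treat the whole batch with untagged alkaline phosphatase, provided your kinase needs no priming phosphate. Repurify on Ni-NTA, or the phosphatase will undo your reaction. Then measure the shift remaining at time zero, and count only the increase.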